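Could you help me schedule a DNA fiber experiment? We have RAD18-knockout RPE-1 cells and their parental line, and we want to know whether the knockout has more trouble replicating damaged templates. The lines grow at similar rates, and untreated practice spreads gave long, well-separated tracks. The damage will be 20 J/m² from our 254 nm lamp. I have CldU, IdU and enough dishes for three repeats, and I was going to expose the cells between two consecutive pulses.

Your consecutive pulses are the right design. The timing would need changing for a drug such as illudin S, which cells must activate and whose effect on replication develops for hours after washout. That calls for a wait of about three hours before IdU. Your lamp makes photoproducts as the DNA absorbs the light, so the lesions are already there when the exposure ends.

1. Seed both lines so that they are growing exponentially on the day. Give each an irradiated dish and a mock dish, and check the lamp output with a UV-C meter.
2. Label with 25 µM CldU for 30 minutes.
3. Rinse with warm PBS, aspirate it, remove the lid and deliver 20 J/m². Handle the mock dishes identically with the lamp off.
4. Immediately add warm medium containing 250 µM IdU, and incubate for 30 minutes.
5. Wash with cold PBS and harvest. Spread, fix, denature and stain as you did for the practice slides.
6. Code the slides, then measure both segments of well-separated fibers in which CldU runs directly into IdU.
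7. Divide IdU length by CldU length for each fiber, and take the median ratio for each condition in each repeat.

The mock ratios should lie near one because the pulses are equally long. If they do not, check pulse timing, medium temperature and staining before interpreting the irradiated samples.

Then compare how far irradiation lowers the ratio in each line, treating the independent repeats as your replicates. The parental cells may slow too, so the evidence for a tolerance defect is a consistently larger fall in the knockout. Keeping the pulses together lets every fork serve as its own undamaged reference, and with ultraviolet light you have no reason to give that up.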